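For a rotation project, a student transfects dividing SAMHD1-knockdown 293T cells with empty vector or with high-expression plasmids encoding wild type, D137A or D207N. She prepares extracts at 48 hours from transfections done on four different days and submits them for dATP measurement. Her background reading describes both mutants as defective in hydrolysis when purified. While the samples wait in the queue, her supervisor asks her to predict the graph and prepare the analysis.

Question 1. How should the bars rank, and why?

Answer. Vector and D207N should be tallest, D137A intermediate and wild type shortest. Predicting equal bars for the two mutants overlooks where their defects lie. D207N has a damaged active site, whereas D137A has faulty allosteric activation, which conditions in an overexpressing cell may partly overcome. How that happens is unresolved.

Question 2. Which mutant is the null control, and how should she quantify the other?

Answer. D207N is the null, provided that protein levels match. For each day's samples she calculates R = (vector − mutant) / (vector − wild type), then reports the mean and its uncertainty. A bar exactly midway between vector and wild type would give 0.5, meaning half the depletion, which does not imply half the catalytic rate.

Question 3. How far can she trust the prediction?

Answer. The order is provisional, since results differ between labs, and the middle bar's height is unknown. She should test D137A against both vector and wild type, confirm that D207N gives roughly zero, and remeasure with another assay.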